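The drug LDN-193189 is meant to shut down a cellular relay called SMAD1/5, so that we can learn what the relay does. Stimulate cells with the growth factor TGF-β, though, and some signal gets through, possibly with help from a neighbouring receptor. You may then underestimate the relay's role.

Biochemists try a similar trick on TRC40, mutating the groove in which it holds other proteins. Most let go, but some hang on, perhaps because the altered groove suits them. In each case we have applied an off switch, and some function has outlasted it.

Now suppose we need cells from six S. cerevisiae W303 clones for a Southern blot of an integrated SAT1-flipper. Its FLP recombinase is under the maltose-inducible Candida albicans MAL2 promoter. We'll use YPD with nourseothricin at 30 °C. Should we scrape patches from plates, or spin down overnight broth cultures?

Where is our off switch? It's the glucose in YPD, doing the job of the drug or the mutation. And what outlasts it is FLP expression, because this promoter is leaky in baker's yeast. The enzyme probably keeps clipping out the resistance gene, so perfectly good clones can give you too little DNA.

Choose the plates. You couldn't deduce this from leakiness alone, but these cells grow on selective agar and struggle in selective broth. Use YPD agar with 10 or 75 µg/mL nourseothricin, make patches about two centimetres on a side, give them one to two days, and scrape them into water for extraction.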